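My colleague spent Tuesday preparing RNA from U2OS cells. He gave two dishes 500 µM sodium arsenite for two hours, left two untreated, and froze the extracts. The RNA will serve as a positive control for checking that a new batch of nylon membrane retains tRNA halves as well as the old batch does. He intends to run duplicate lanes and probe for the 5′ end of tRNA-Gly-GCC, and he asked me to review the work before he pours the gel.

The preparation suits its purpose, and he should carry on. Arsenite becomes a problem when the halves are offered as evidence that oxidation cuts tRNA, because the antioxidant N-acetylcysteine does not stop it from producing them. That question calls for menadione with antioxidant controls. His RNA is for comparing membranes, however, and the reason the tRNA was cut has no bearing on how well it sticks to nylon.

I would finish the job as follows.

1. Thaw the extracts on ice, measure their concentrations, and check their integrity, since general degradation would obscure the bands.
2. Pool the treated extracts and, separately, the untreated ones, so that both membranes receive identical material.
3. Load two matching sets of lanes on one denaturing polyacrylamide gel. Each set needs a small RNA ladder and equal masses of treated and untreated RNA.
4. Stain the gel to confirm even loading. Transfer one set to each membrane, and crosslink them under the same conditions.
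5. Hybridize both with the same preparation of tRNA-Gly-GCC probe, then wash and expose them together.
6. Look for a band of roughly 30 to 35 nucleotides that is stronger in the treated lanes. Arsenite cuts only a percent or two of the tRNA, so take a long exposure as well as a short one.
7. Compare that band between membranes after subtracting background. Accept the new batch if its signal and background are comparable to those of the old one.

Responses to these stressors are not consistent from lab to lab, so he should use the old membrane to confirm that his treatment really produced halves. If the band is there, he can divide the remaining RNA into aliquots and keep it at −80 °C for future batches. He has no need to repeat the treatment with another compound.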